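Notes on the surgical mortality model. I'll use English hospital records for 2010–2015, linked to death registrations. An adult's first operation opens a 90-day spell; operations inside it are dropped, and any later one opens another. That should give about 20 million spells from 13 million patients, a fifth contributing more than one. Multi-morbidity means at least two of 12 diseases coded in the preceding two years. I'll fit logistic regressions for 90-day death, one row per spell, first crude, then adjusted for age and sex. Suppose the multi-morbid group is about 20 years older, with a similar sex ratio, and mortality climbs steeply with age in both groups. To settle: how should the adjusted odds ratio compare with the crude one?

Age does most of the work here. Your multi-morbid patients are about 20 years older, so the crude odds ratio combines the association with disease and the association with age. As a rough illustration, if the odds of death doubled every decade, that gap alone would contribute about a fourfold ratio. Sex, being balanced, should contribute little.

Building the spells does more than tidy the records, because it gives extra rows to people who survive and return, and their earlier admissions supply extra diagnostic codes. Those rows are not independent. However, the spells do not overlap, so each death is counted once, and each row is a real period at risk after surgery. Dependence mainly affects the standard errors, which you can cluster by patient. Repeaters supply roughly half the rows, so a per-spell estimate may differ from a per-patient one, but both models use the same rows. To reverse the comparison, repeaters would have to erase the age gap or the age gradient, and you have specified that both are strong.

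Adjustment also has a side effect, since adding a strong predictor can move an odds ratio away from one even without confounding. With death uncommon in most age bands, that effect should be small beside a 20-year imbalance.

The adjusted odds ratio should therefore be substantially smaller than the crude one. It will probably remain above one, because multi-morbidity is likely to carry risk at any given age, although the age gap alone cannot tell you how much will remain.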